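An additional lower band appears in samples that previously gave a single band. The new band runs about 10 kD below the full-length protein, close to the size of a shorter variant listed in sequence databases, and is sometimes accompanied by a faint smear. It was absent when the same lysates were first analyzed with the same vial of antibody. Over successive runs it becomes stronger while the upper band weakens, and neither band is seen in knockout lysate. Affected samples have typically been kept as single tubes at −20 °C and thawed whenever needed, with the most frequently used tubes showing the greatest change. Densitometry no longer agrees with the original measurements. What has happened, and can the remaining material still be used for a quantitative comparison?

The protein has almost certainly been partly degraded by proteases during repeated thawing and storage at −20 °C. The knockout shows that both bands come from your target, but a true variant would have been there on the first run. A band that grows at the expense of the upper one, in step with tube use, is a cleavage fragment, and the database match is probably coincidental.

The affected tubes are no longer suitable for quantitative comparison. Summing the bands won't reliably rescue them, because fragments may transfer differently or lose the epitope, and each tube has a different history. Keep the original measurements, provided they were in the linear range, and use these lysates only for qualitative work.

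Any unthawed aliquots, or portions boiled in sample buffer at the outset, may still be usable. Run them beside fresh lysate and a heavily used tube, and accept them if they show a single band and reproduce the original ratios. Otherwise, prepare new lysates for all groups, since mixing old and new would bias the comparison.

Next time, lyse on ice with freshly added protease inhibitors, including EDTA if compatible, and store single-use aliquots at −80 °C. Heat a portion in SDS sample buffer that same day, typically for five minutes at 95 °C, and aliquot that for repeat blots.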